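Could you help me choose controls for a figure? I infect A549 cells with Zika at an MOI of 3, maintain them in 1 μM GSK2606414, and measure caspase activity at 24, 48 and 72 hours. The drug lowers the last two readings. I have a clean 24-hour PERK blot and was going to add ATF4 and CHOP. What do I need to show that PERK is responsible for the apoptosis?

Your priority is IRE1α at 48 and 72 hours. Expect the drug to lower its phosphorylation partially at those times, just when your phenotype appears, even though it looks untouched at 24.

1. Harvest mock and infected cells, with and without drug, at all three times. Include thapsigargin controls with and without drug.

2. Blot PERK, phospho-IRE1α, total IRE1α and a loading control. Loss of the slower PERK band confirms inhibition. ATF4, CHOP and spliced XBP1 make poor late controls because they wane while the sensors stay phosphorylated.

3. For each time, calculate R = phospho-IRE1α / total IRE1α and percent inhibition = 100 × (1 − R with drug / R with vehicle). Run a paired test on log ratios from at least three independent experiments. Inspect totals too, since protein loss inflates R.

4. If R falls, titrate at that time and read both sensors, but be prepared to find no selective dose. In that case, report both effects and repeat the caspase assay after PERK depletion.

The evidence for this decline is thin and does not distinguish off-target action from crosstalk, so let your own blots decide.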